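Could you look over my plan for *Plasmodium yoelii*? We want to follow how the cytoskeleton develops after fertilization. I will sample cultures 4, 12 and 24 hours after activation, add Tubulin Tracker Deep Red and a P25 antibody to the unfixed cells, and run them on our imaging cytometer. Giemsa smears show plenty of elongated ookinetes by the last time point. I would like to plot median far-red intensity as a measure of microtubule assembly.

Test dye entry first. In *P. berghei*, this probe labels 4-hour zygotes but leaves intact 24-hour ookinetes almost dark, despite their roughly 60 subpellicular microtubules. Your curve could therefore fall as the array is built. The evidence is thin and laboratories report mixed results, so your species needs its own check.

1. Supplement PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.
2. Split every sample, since nobody knows when the apparent barrier forms.
3. Give one half 250 µg/mL lysophosphatidylcholine in this buffer for 2 minutes, then wash.
4. Stain both halves with the tracker at 1:2000 and your antibody for 45 minutes at room temperature.
5. Gate on P25 and shape, ignoring tubulin signal.

Peripheral staining that appears only after treatment points to dye exclusion. Expect just some ookinetes to label, and report that fraction. Replace the intensity curve with a comparison of patterns, because brightness also depends on access. Confirm any apparently missing array by fixed-cell immunofluorescence.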